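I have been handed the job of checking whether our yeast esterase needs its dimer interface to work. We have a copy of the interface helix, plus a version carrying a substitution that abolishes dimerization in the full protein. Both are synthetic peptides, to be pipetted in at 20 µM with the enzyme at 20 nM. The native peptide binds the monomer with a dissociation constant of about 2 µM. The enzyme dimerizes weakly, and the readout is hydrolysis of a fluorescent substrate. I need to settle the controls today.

The natural negative control is the substituted peptide. Is there any reason it would still inhibit?

There would be if the helix were fused to the enzyme. A mutation in a symmetric dimer damages both partners, but a mutant tail faces an intact site, and its linker can hold it there at an effective concentration in the millimolar range. Such a tail can inhibit completely, even in a strongly dimerizing form of the protein. For a fusion I would choose a scrambled tail.

My peptides are free in solution, so the enzyme sees only the 20 µM that I add. Ignoring competition from dimerization, the unoccupied fraction is 1/(1 + C/K), where C is the peptide concentration and K is its dissociation constant. The native peptide gives 1/(1 + 20/2), or about 9% unoccupied. If the substitution weakens binding a hundredfold, the mutant gives 1/(1 + 20/200), or about 91%. That factor is only an illustration, but there is no tether here to make up for lost affinity. I will use the point mutant as usual.

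1. I will confirm both stock concentrations and check that the peptides stay soluble in assay buffer.
2. I will prepare enzyme with vehicle, with native peptide and with mutant peptide, matching the solvent throughout and including blanks without enzyme.
3. I will preincubate the mixtures equally, long enough that further waiting no longer changes the rate.
4. I will add substrate, measure initial rates in independent replicates, subtract the blanks and divide by the vehicle rate.
5. I will call the inhibition specific if the native peptide lowers the rate while the mutant stays close to vehicle.

That outcome would implicate the surface that the helix binds. To say that the dimer actually comes apart, I would also need a direct measurement of oligomeric state.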